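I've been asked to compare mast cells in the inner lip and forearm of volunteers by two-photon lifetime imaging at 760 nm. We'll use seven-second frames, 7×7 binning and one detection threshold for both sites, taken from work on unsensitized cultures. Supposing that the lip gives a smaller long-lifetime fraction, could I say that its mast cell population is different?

Both fractions would be calculated after a fixed bar had removed some candidates. When one kind of real case tends to fall short, the survivors misrepresent the whole, and nothing in the output says so. I remember that a strict setting in the sequencing program Clair3 silently discards some true differences between bacteria, which it labels ambiguous for unknown reasons. Strains then seem closer than they are, or falsely different if only some lose the call.

My bar is brightness. If it hides more long-lifetime cells in the lip than in the arm, I would report a biological difference where there was only a difference in visibility.

Those are the cells to watch. They are brighter in unsensitized cultures, yet in living dermis the short-lifetime cells beat them by about 2.5 to 2.7 times. With the cause unknown, I can only suspect the same in the lip. So I'll measure both groups at matched depths at each site, and set exposure and threshold for the dimmer, allowing nearly triple the bright group's time at constant, safe power. Then I'll rescan some fields longer with a lower threshold. I'll trust a difference only if it remains once both fractions have stopped rising.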